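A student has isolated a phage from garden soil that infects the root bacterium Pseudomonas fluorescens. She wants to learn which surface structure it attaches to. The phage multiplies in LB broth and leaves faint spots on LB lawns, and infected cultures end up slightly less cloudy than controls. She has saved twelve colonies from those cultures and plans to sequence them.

Survivors reveal a receptor only when the phage kills the cells that can still make it, and receptor display can depend on the medium.

**1. Why might her colonies tell her nothing?**

Cells displaying little receptor escape without mutating and swamp the rare mutants. A rising phage titre shows only that some cells were infected.

**2. What should she do before sequencing?**

She should find conditions that clear the parent. She can grow 10⁵ CFU/mL for 24 hours, with and without one phage per cell, in LB and a minimal medium. She then divides each infected optical density curve's area by its control's. The medium with a low ratio and visible clearing should be used for precultures, fresh selection, purification and retesting.

**3. How will she know that it worked?**

Purified survivors should grow with phage while the parent clears. Receptor mutants should also leave nearly all phage unbound, and complementation should restore binding and plaques. Evidence for switching media is narrow and results differ between labs, so she must check it with her own strain.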